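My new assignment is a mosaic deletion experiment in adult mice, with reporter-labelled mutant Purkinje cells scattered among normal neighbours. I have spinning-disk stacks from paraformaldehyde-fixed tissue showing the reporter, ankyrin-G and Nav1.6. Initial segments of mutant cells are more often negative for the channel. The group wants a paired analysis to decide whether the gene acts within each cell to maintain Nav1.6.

I need to restain, using glyoxal-fixed tissue and a better antibody, before interpreting those negatives. Sharing a section equalises handling, but Nav1.6 could still be harder to detect in mutant cells. Improved staining might make both populations almost uniformly positive, so even "lower expression" is premature.

I'll request more mice for perfusion with PBS followed by glyoxal (3%), acetic acid (0.75%) and ethanol (20%) at pH 5.0, with an overnight postfix. I must check that the reporter remains detectable. Normal cells will be my test for antibody and dilution, and I won't proceed until very few score negative.

For finding segments, I'll use the Kv1.2-rich pinceau at the base of each soma. Following ankyrin-G into the packed granule layer invites mistakes. Once I've seen pinceaux on both cell types, I'll divide Nav1.6-positive segments by Kv1.2-identified segments for each type, multiply by 100, and pair the values within animals.

I can't assume glyoxal deserves the credit for any improvement unless I compare fixatives with one antibody and landmark. If the percentages match, channel function still needs patch recordings.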